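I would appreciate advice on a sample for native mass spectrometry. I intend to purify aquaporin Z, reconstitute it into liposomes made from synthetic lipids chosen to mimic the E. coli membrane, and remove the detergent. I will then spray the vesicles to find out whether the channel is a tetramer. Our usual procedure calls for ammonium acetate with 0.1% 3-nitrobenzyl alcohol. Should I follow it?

Follow it as written. A different starting recipe applies to vesicles made directly from E. coli cells, for which 5% (v/v) glycerol markedly improves the number of proteins detected. Yours will be assembled from purified protein and synthetic lipids. However closely those lipids resemble the bacterial mixture, the sample is a synthetic proteoliposome, and 0.1% 3-nitrobenzyl alcohol works for that material. You should not assume that glycerol could do the same job.

Once the detergent is gone, exchange the proteoliposomes into your normal ammonium acetate buffer. Shortly before spraying, add 5 μL of freshly mixed 1% (v/v) 3-nitrobenzyl alcohol in that buffer to 45 μL of sample, which gives 0.1%. Begin at your standard liposome settings and raise the activation gradually until the protein charge states resolve. Stop there, because excess energy can split the assembly.

Calculate the monomer mass from your construct and look for a series at four times that value, allowing for bound lipids. Make the measurement with your usual nitrobenzyl alcohol and leave glycerol out.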